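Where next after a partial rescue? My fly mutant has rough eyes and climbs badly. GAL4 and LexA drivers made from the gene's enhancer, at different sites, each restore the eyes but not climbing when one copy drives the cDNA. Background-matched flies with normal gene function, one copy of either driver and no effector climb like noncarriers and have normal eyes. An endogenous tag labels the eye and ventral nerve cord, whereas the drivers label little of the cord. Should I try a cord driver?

Yes, missing cells are the leading explanation, and the cord is the sensible place to look.

This reading can go wrong when a gene's own enhancer fragment disrupts one phenotype by itself. It then hides rescue of that phenotype while another recovers, and the failure can follow the fragment into GAL4 and LexA lines at different sites. In that case, otherwise normal flies carrying just the driver show the defect. Yours climb normally, at the rescue copy number and in a matched background, so you have no reason to rebuild or discount these lines.

Pick a driver covering the tagged cord neurons and express the same cDNA in mutants. Run the usual wild-type, mutant, driver-only and effector-only controls alongside. Then knock the gene down with that driver in normal flies. Restored climbing in the first experiment and impaired climbing in the second would support action in the gene-expressing cells it covers.

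If climbing stays poor, combine the cord driver with your original GAL4, since both populations may be needed. After that, consider expression timing, dose, isoform and other mutations on the mutant chromosome.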